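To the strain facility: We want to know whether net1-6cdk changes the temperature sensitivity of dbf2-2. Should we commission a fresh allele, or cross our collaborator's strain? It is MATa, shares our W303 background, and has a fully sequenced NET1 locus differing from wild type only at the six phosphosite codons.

Reply: A borrowed allele invites the question of whether anything is attached to its protein, because extra bulk can obstruct normal contacts. Fluorescent proteins inserted into a sensor's moving loops, for instance, can spoil it, probably by hindering folding or closure.

For Net1, an attachment could invert your answer. The TEV-9Myc version of net1-6cdk reportedly worsens dbf2-2, whereas the untagged version suppresses it, for unknown reasons. A tagged wild type cannot exclude this, so that version needs rebuilding.

However, your sequence leaves no room for a tag, and we would merely recreate what you have. Cross the collaborator's strain, germinate at 23°C, genotype the spores, and spot double mutants beside dbf2-2 siblings at temperatures spanning their growth limit.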